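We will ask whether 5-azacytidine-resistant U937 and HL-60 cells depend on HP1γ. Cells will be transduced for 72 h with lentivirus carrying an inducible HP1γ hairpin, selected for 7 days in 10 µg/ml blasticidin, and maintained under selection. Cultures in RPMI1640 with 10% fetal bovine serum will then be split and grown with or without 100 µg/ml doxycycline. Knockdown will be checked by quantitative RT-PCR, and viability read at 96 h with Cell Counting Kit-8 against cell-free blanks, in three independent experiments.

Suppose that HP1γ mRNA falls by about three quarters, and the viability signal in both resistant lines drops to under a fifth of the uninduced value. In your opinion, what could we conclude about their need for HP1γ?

The doxycycline dose stands out: 100 µg/ml is roughly 200 µM, about a hundred times a usual inducing dose. Doxycycline inhibits mitochondrial translation at far lower concentrations, and 96 h at this level could by itself produce the whole drop in these leukaemia lines, especially in an assay that reads metabolic activity. The uninduced cultures receive none, so toxicity and knockdown cannot be separated. The fall in mRNA does not tell us why viability fell, and no conclusion about HP1γ dependence follows. The authors should titrate doxycycline to the lowest effective dose, probably 0.1–1 µg/ml, and repeat with an identically treated non-targeting hairpin and a second HP1γ hairpin.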